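Dear student,

Seeing very different expansion dates from neighbouring populations, you might infer different histories. Yet all may have expanded twice. A genetic model permitting only one expansion follows whichever left the stronger trace at each site, and can still pass its test.

Likewise, one plastic may seem to take up pollutants faster than another because a curve forced through zero turns an early burst into a larger rate constant. Both fits look healthy because their estimates bend around a false premise. Now consider your plan.

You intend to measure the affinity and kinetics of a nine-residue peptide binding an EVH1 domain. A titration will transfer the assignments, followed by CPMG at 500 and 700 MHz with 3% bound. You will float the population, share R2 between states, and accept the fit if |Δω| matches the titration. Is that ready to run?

Your premise is the shared R2, and the population is what can bend. Like the second expansion or the burst, exchange among bound conformations has no place in your model. It can raise the bound R2 even for a small peptide. Experience, so far with one domain, is that the population drops and Kd rises about tenfold while |Δω| stays right, so your test would pass.

Please amend the analysis first. Carry the titration to near saturation and look for peaks that stay weak. Extract Kd under your CPMG conditions, use it to fix the population, and fit the bound R2 separately for each residue and field.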